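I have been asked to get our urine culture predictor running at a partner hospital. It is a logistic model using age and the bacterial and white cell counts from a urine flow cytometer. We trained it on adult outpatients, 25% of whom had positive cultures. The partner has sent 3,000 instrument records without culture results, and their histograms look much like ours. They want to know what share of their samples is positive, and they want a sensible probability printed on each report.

What catches my eye is that none of these records has a culture attached. I could estimate the positive share by expectation-maximisation (EM) or by inverting our confusion matrix, but both require positives there to look like positives here, and likewise for negatives. Similar histograms cannot establish that. More catheters or slower transport could shift the counts. If mean scores for positives and negatives differ by 0.4, an unrelated shift of 0.04 reads as ten percentage points of prevalence. Averaging the predictions avoids that amplification but leans towards our 25%.

So the job depends on getting cultures.

1. I will limit use to the adult ages we trained on, since correcting prevalence cannot mend poor ranking.

2. I will ask for cultures on consecutive eligible samples, whatever their scores. Existing records will do only if they are recent and representative. For prevalence π and a 95% margin d, I need n = 3.84π(1 − π)/d², so about 400 samples gives five points either way.

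3. Until then, I will mark the probabilities as uncalibrated, treat their mean as a guess, and see whether decisions change across plausible prevalences. EM can be a sensitivity analysis, though bootstrapping it would not expose its bias.

4. With π measured, I will convert each prediction p to q by logit(q) = logit(p) + logit(π) − logit(0.25), where logit(x) = ln[x/(1 − x)].

5. I will compare calibration plots and deviance before and after on held-out cultured samples, because even the correct prevalence does not always help. If calibration stays poor, I will refit the intercept and slope on logit(p), or retrain.

6. We will set the reporting threshold on their samples, and measure π again when their patient mix changes.

I do not know how far off EM would be for urine counts. Comparing it with the cultures will tell me.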